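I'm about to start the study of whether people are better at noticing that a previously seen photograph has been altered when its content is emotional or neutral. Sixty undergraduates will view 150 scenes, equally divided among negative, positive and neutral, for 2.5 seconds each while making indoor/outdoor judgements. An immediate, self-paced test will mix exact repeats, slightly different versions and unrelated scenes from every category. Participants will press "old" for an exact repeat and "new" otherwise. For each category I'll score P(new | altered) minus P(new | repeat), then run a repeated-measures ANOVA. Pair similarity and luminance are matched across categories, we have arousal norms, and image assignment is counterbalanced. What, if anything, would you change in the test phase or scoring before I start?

The aim is to measure noticing an alteration, but the recorded event is a press of "new". A participant will press that key for an altered photograph either because they remember the original and see the change, or because they do not recognise the scene at all.

Subtracting P(new | repeat) seems to deal with forgetting, so I should work through it. In a simple model, forgotten scenes attract "new" equally whether repeated or altered, and they cancel. What remains is the probability of remembering the scene multiplied by the probability of detecting the change once it is remembered. With detection fixed at 60%, recognition of 90% gives a score of 0.54, while recognition of 70% gives 0.42. Better memory for emotional scenes could thus imitate better noticing, or conceal worse noticing.

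Immediate testing may keep recognition high, but with 150 briefly viewed scenes and an incidental task I cannot assume it will be at ceiling in every category. The unrelated scenes help estimate recognition overall, yet they cannot reveal why a particular altered scene was rejected.

The other candidates worry me much less. Matched similarity and luminance address the obvious perceptual differences, counterbalancing handles assignment of particular images, and the norms allow arousal to be examined. Sixty participants and a repeated-measures ANOVA are reasonable for this comparison.

I would change the test to three responses, "identical", "altered" and "new". For each category, I would score the proportion of "altered" responses among altered scenes recognised as either identical or altered, minus the same proportion for repeats, and keep the ANOVA. As a check on guessing, I would report how often unrelated scenes attract each response. A short pilot should confirm that enough recognised trials remain per category. I am confident that the current score mixes two abilities, although I cannot tell how much that would distort these particular results.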